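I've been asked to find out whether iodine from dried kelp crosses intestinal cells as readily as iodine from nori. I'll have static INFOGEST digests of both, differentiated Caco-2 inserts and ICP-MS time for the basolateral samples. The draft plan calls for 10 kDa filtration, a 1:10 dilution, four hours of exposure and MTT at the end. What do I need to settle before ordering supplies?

My main concern is the barrier. Food digests prepared like this lower Caco-2 transepithelial electrical resistance (TEER) within 2–4 hours, usually while MTT looks fine, so I could count leaked iodine as absorbed. Filtering at 3 kDa protects the barrier better. Labs get differing results, though, and I need to check seaweed on our cells.

I'll digest water alongside both seaweeds and treat all three alike. After centrifuging at 4,500 × g for 10 minutes at 4°C, I'll spin the supernatants through 3 kDa membranes at 4,000 × g for 60 minutes at 4°C. Recovery isn't established, so I'll assay iodine before and after. Then I'll filter at 0.22 µm and dilute 1:10 in serum-free, phenol red-free DMEM.

I need TEER at zero, two and four hours, followed by MTT, with identically washed medium-only controls. If those controls drop sharply, I'll fix my handling first. Each later reading gets divided by its well's starting value, then by the matching control ratio. Both results and viability must reach 80% of control. I can't skip the middle reading, because a barrier can fail and then recover.

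Why would the tighter filter help? It might retain small bile micelles or active enzyme fragments, or it might catch intact proteases that slip through at 10 kDa. The cause is unsettled, and none of these possibilities changes my procedure.

For the pilot, I'll split each digest between the two cutoffs and run replicate wells at 1:10 for four hours. That will show whether we have the problem and whether tighter filtration helps, without explaining why. A failing water digest would point to the digestive fluids, and a seaweed-only failure to the food. If 10 kDa passes I'll keep it, and if both fail I'll dilute further and retest. Otherwise I'll use 3 kDa, starting transport once enough iodine is recovered.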